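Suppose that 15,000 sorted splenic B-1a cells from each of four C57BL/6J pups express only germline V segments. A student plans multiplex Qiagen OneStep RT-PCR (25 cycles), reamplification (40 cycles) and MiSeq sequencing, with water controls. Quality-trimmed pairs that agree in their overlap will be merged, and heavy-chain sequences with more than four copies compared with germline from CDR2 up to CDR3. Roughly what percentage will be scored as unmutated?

Nearly all of the sequences, roughly 95% or more, should be scored as unmutated.

The cells carry no somatic mutations, so the question is how many technical errors survive to be mistaken for them. Sixty-five PCR cycles sounds like ample opportunity, but the reactions plateau, and the actual number of doublings is much smaller. The scored stretch is also short, roughly 120 to 150 bases. An appreciable minority of raw reads will still contain an error there, but to be counted, the same erroneous sequence must appear at least five times.

Most sequencing errors are removed by trimming and by requiring the paired reads to agree where they overlap. Errors from middle and late PCR cycles pass that check, but they are scattered across many positions and many different rearrangements. Each variant is therefore usually seen only once or twice and fails the copy threshold. Very abundant rearrangements can produce a few recurring variants, but these account for little of the data when sequences are weighted by read count.

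The errors best placed to survive arise during reverse transcription or the first few cycles, because they are copied into a whole family of molecules. At a rough rate of one error per 10,000 bases, reverse transcription would alter about 1 to 2% of cDNAs in the scored region, and early PCR might add a similar amount. Each cell also supplies multiple transcripts, so a faulty copy is usually outnumbered by correct ones. These errors produce a small background, mostly of single mismatches.

Finally, C57BL/6J is inbred and its germline V genes are well catalogued, so inherited differences should rarely be misread as mutations. The pups should all show an essentially germline repertoire, with at most a few percent of sequences appearing mutated.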